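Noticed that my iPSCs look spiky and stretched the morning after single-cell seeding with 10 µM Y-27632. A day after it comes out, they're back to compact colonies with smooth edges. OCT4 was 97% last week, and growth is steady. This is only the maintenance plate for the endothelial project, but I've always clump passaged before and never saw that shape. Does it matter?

No, that's the normal response to Y-27632. Inhibiting ROCK relaxes the actomyosin tension that keeps colonies compact, so cells spread and send out spiky projections, especially when they have few neighbors. You never saw it with clumps because they keep their cell contacts and are usually plated without the inhibitor. Smooth edges a day after washout, steady growth and 97% OCT4 all describe a healthy culture.

Carry on with 10 µM and remove it after about 24 hours. Judge morphology a day or two later, and only investigate if flat or loose patches persist and expand.

For long-term maintenance, I'd keep clump passaging with 0.5 mM EDTA and save single-cell seeding for differentiations, where you need accurate counts. Repeated single-cell passaging can favor variants such as 20q11.21 gain, so if you prefer it, bank early vials and check for common abnormalities about every ten passages.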